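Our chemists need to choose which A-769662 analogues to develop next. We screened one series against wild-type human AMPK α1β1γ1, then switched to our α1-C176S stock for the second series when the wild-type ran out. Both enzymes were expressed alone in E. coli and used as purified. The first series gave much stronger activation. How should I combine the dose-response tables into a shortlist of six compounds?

Activation at this drug pocket depends on β1-Ser108 phosphorylation, and your stocks probably differ there. Bacterial wild-type autophosphorylates roughly 60% of that site, whereas C176S leaves it undetectably phosphorylated despite remaining functional. Your second series probably faced a less stable pocket, so pooling the tables could discard your best compounds. No single correction factor is safe, because analogues may differ in their dependence on the phosphate.

1. Check your stocks, since evidence for this effect is limited. Blot for pSer108, pThr172, total α1 and total β1, with CaMKK2-treated wild-type as a positive control. Make fresh wild-type for the comparison.
2. Confirm that A-769662 plus AMP activates the untreated mutant synergistically.
3. Incubate both enzymes with CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation level off. Verify matching occupancy by mass spectrometry, as C176S could affect pThr172 antibody recognition.
4. Rerun both series on one phosphorylated batch, preferably wild-type, with A-769662 on every plate.

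Choose your six from the potency and maximal activation in those new curves.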